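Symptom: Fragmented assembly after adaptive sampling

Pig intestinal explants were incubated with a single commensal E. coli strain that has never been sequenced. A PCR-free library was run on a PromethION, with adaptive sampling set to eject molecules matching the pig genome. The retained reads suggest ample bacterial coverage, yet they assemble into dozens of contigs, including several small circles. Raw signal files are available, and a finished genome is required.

Likely cause: Adaptive depletion keeps whatever it fails to recognise, including pig repeats. These inflate apparent coverage, tangle the graph and can circularise into false plasmids.

Remedy: Require the Dam 6-methyladenine mark, which E. coli carries and pigs lack. Reading it needs no bacterial reference.

1. Repeat basecalling with a suitable 6mA model, keeping MM and ML tags.
2. Realign to the fullest pig reference, with mitochondria, and save the matches as controls.
3. At each read's Dam sites, count probabilities over 0.8 as methylated and under 0.2 as unmethylated.
4. Keep non-pig reads with three or more such calls, at least half of them methylated. Tune these unvalidated thresholds until almost no controls pass.
5. Recalculate coverage as kept bases over genome size, then reassemble.

Verification: Look for a simple graph, the dam gene, and methylated circles that match no pig repeats. Seek missing small plasmids in the discarded reads and by PCR. This remedy is lightly tested, so compare it with your original assembly and an equally sized random selection. It will not work for dam mutants.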